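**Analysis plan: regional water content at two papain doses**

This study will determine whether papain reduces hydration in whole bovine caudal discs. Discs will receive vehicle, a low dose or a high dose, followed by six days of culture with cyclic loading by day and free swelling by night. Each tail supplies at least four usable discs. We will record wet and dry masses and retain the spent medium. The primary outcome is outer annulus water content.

**Reference group.** Every tail will also supply a day 0 disc, against which all claims of dehydration will be judged. Vehicle discs alone are inadequate because their outer annulus can take up water during culture. Treated tissue that remained near its native level would then appear to have dried.

**Pilot.** Support for this effect is limited, and findings vary among laboratories. We will first measure fresh and vehicle discs under our own conditions and use the difference and its variability to choose the number of tails. An equivalence margin will be fixed before the main experiment.

**Procedure.**

1. Discs will be randomized within tail to the four groups and washed by one protocol. Day 0 discs will be sampled on the day of dissection.
2. All cultured discs will be harvested in the morning, so results will describe hydration after recovery.
3. Separate pieces of outer annulus, inner annulus and nucleus, about 50 mg each, will be weighed without delay and lyophilized to constant mass.
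4. Water (%) will be calculated as 100 × (wet − dry)/wet.
5. For each region, a model with tail as a block will estimate vehicle minus day 0, each dose minus day 0, and each dose minus vehicle. Confidence intervals will be adjusted for multiplicity.

**Interpretation.** A dose group below day 0 will be reported as dehydrated. If vehicle also exceeds day 0, both contributions to the gap will be given. If vehicle exceeds day 0 and the dose-minus-day-0 interval lies wholly within the margin, we will report an absence of culture-associated swelling, without inferring protection. Intervals that include zero and extend beyond the margin will be called inconclusive.

**Enzyme activity.** Glycosaminoglycan will be assayed in dried tissue and medium, because hydration responds weakly to matrix loss. An outer annulus water gap will not itself count as evidence of local digestion.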